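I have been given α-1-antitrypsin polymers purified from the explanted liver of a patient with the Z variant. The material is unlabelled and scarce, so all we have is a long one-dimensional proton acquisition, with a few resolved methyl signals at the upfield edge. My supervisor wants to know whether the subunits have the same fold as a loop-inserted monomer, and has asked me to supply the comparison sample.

With so few signals, one or two displaced peaks will decide my answer. I need to be sure that my preparation of the monomer has not displaced them.

My instinct is to open the reactive loop with Glu-C, which turns over without being trapped. But it cuts at P5–P4, so sheet A receives a strand lacking four residues. Methyls around the bottom of the sheet move by as much as 0.3 ppm, and I could easily blame that on something that happened in the liver. A melting curve would not warn me. I need the P1–P1′ cut that chymotrypsin makes, even though much of my monomer will be wasted in covalent complex.

I will start with monomer matched to the polymer in variant and glycosylation, and test the enzyme on a small aliquot. Then I will mix one mole of bovine chymotrypsin per 1.5 moles of antitrypsin, leave it overnight at 37 °C, and stop it with a cocktail that inhibits serine proteases. Anion exchange comes next, in 20 mM Tris at pH 8.0 with a 0–1 M NaCl gradient. SDS-PAGE will show which fractions contain neither complex nor uncut protein, and mass spectrometry will check the bond broken.

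Both spectra must share a buffer and temperature. I will look at valines 145, 173, 311 and 321, carrying assignments over from a labelled Glu-C sample. Matches within 0.05 ppm come first, and anything further needs a structural reason. Having no carbon dimension, I will simply compare proton shifts.

The evidence for liver polymers rests on only a few peaks, so I will run a matched Glu-C sample too if I can spare the protein. Any mismatch unique to it reflects strand length. Even a good overlay will tell me about the fold without proving how the subunits join.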